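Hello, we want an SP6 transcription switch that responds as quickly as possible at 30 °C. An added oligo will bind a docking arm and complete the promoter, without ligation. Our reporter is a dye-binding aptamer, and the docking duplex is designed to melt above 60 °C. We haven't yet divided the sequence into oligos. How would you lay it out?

People usually fear that the activator will fall off, but your docking duplex should be stable at 30 °C.

The open issue is the break it leaves inside the enzyme's binding site. That break can go on either strand, and a protein may tolerate one much better than the other. Protecting the template strand because it gets copied feels natural, but could give you the slower switch.

With the related T7 polymerase, a template nick at −12 behaves nearly like an intact promoter, while a non-template nick roughly doubles response times at 30 °C. The mechanism isn't established, and for SP6 this is only a suspicion.

Start with a continuous non-template strand, ending the template strand at −12 and letting the activator supply the rest. Also order the opposite arrangement and an intact promoter, all encoding the same aptamer. Compare early slopes with one enzyme batch, at least equimolar activator and activator-free controls. If SP6 follows T7, the template nick should be the faster switch.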